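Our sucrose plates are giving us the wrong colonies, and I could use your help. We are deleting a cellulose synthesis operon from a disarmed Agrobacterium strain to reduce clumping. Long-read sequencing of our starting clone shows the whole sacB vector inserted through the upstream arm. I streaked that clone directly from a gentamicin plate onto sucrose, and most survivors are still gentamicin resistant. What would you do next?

I would continue with ordinary allelic exchange. Switching to a donor that replicates makes sense when true integrants cannot be obtained, but your reads place the vector in the operon. Only its exit remains.

Give the clone a night in antibiotic-free broth so that second crossovers accumulate, then spread dilutions on fresh sucrose plates. Patch for gentamicin sensitivity and identify deletions by PCR across the locus. If resistant survivors still dominate, sacB may be inactivated, so start again from another verified integrant that is clearly sucrose sensitive.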